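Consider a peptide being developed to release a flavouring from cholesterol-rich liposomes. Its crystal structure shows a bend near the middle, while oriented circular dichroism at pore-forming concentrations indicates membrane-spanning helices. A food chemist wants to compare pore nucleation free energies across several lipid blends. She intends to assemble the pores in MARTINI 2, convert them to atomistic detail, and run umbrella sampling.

Short atomistic windows largely retain the peptide conformations they are given. The coarse-grained secondary structure must therefore describe the pore-bound state, which here means assigning every residue as helical. The unrestrained atomistic peptide can still bend afterwards.

Copying the crystal's turn removes helical dihedral restraints, and even one hinged residue lets a peptide enter the pore folded into a U. Such shapes stabilize the pore less and may need microseconds to straighten, whereas a window lasts about 50 ns. The calculated cost can thus rise by tens of kJ/mol while appearing converged.

With the helical topology, adsorb the peptides on one leaflet, open a defect, and hold it for 5 µs so that they can line it. Cholesterol-rich blends especially need this wait. Enlarge the defect in stages, and equilibrate each window for 500 ns before conversion.

Support for this default is narrow, and laboratories report mixed results. Test it by counting spanning and U-shaped peptides before and after backmapping and, if affordable, by running a separately reported hinged preparation.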